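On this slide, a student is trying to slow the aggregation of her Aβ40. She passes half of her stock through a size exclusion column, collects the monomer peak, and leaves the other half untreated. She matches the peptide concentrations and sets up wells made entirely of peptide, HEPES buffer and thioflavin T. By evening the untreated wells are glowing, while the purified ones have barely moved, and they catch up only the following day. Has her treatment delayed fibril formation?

She should take the curves at face value and measure the delay in the ordinary way. That means subtracting the dye blank, locating the baseline and plateau for each well, and reading off the time at which the signal is halfway between them. She then compares those half-times across independent preparations.

Now, when would I distrust a low trace? I would distrust it if she had slowed the rise by adding something that could attach to fibrils. With non-ionic amphipol, for instance, Aβ42 monomer can turn into plenty of fibrils while the signal scarcely changes, possibly because the polymer gets in the way of the dye. In that situation you need to look in the electron microscope before you use the word inhibition.

But look at what is in her wells. Both sets have peptide, buffer and dye, and the column introduced no additive. There is nothing extra to coat the fibrils in one set and leave them bare in the other. She can report that isolating the monomer delayed fibril formation.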